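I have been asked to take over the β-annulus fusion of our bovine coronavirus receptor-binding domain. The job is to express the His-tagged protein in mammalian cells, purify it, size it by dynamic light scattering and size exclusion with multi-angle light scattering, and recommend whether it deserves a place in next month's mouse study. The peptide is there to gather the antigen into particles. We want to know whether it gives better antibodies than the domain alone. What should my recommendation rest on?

My first instinct is to demand particles, but that could lose us a good immunogen. With one viral receptor-binding domain, a β-annulus fusion looks predominantly monomeric by both methods and still gives mice substantially higher titers and stronger neutralization. It also leaves immobilized receptor slightly more slowly and stays longer in lymph nodes, so sizing misses real differences. I can't assume that our domain will gain too, and it will take immunization to find out.

The cause could be weak, reversible assembly in tissue, or a small population of stable aggregates. That second possibility matters at the bench, because collecting only the monomer peak would remove them.

Here is what I will do.

1. I will check purity, solubility and folding. Size goes in the record, with no minimum.
2. I will use the affinity-purified preparation without selecting a size fraction.
3. I will make unfused domain with the same boundaries, tag and purification, and match its endotoxin level.
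4. I will immunize about six mice with each protein, at the same dose in the same adjuvant.
5. I will compare titers and neutralization after the prime and after the boost. That tells me whether the peptide helps, though not how.
6. If the fusion clearly wins, I will confirm it with a second batch and test again after any purification change.
7. If both groups fail, hit the assay ceiling or scatter badly, I will adjust and repeat. If sound data exclude a useful gain, I will drop it.

Could off-rate or lymph node imaging stand in for this? Neither is an established ranking tool, and a fusion's node signal can be behind on day one and ahead on day three.

This route uses more mice and hasn't been tested against other selection rules, but it measures what we care about. I will recommend a place for the fusion provided it passes step 1.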